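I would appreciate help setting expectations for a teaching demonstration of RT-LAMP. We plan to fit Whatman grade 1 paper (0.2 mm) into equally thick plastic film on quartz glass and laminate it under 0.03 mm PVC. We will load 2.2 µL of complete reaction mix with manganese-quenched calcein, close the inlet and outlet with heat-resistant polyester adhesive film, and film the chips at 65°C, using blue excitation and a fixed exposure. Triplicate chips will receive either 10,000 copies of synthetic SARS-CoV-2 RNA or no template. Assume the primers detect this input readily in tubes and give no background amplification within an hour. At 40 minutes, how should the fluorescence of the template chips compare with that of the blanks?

Let's picture the tube reaction first. Amplification releases pyrophosphate, which takes manganese away from calcein and lets it fluoresce with magnesium. That relies on inert walls, a steady volume and little optical background, so we need to ask whether sealed paper provides those.

Could cellulose bind the reagents? It has a few carboxyl groups and plenty of surface. To light up the blanks, though, it would have to remove most of the manganese despite calcein's much tighter binding and a large excess of competing magnesium. That is unlikely. Some enzyme or RNA may adsorb, but grade 1 is nearly pure cellulose, and 10,000 readily detected copies give us room for losses. We would expect a delay at worst.

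Could we dry out? Thin PVC passes some water vapour, but over such a small area we would lose, roughly, a tenth of the volume or less in 40 minutes. With the ports sealed, that shouldn't stop amplification.

Finally, paper scatters blue light and fluoresces a little. That raises both baselines and reduces the contrast, but with an emission filter blocking the blue, it is unlikely to swamp unquenched calcein.

At 40 minutes, then, the template chips should be clearly brighter green than the blanks. We should see a lag followed by a rise, at a rough guess between 15 and 30 minutes, while the blanks stay dim rather than black. The contrast may be smaller than in tubes, so we should set the exposure with headroom and compare each chip with its own baseline after warming.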